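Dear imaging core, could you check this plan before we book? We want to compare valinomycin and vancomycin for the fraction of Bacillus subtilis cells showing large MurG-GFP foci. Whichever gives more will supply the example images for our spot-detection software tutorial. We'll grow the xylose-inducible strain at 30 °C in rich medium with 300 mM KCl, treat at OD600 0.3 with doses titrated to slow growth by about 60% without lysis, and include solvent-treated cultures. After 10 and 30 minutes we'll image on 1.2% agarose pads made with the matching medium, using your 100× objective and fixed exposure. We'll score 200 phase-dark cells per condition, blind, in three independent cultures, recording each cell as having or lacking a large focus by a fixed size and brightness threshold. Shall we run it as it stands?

Your score responds to a local concentration of GFP bright and large enough to pass a threshold, so I first wondered what else could produce one. An induced fusion can aggregate, and MurG can accumulate at septa, but the solvent cultures share the same induction and will show that baseline. A drug could also create membrane folds that look like protein clusters. That would matter for a claim about mechanism, but either makes a real fluorescent spot for your software to detect.

Could foci be hidden instead? A drug might reduce fusion levels or dim GFP by disturbing cytoplasmic pH, so that a fixed threshold misses some clusters. Again, you want clearly visible examples, and a treatment that gives only dim ones deserves to lose. Dead or emptied cells could give misleading bright remnants, but you are using nonlytic doses and scoring only phase-dark cells.

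Next I considered whether each drug gets a fair test. Valinomycin needs high external potassium to depolarize cells effectively, and your 300 mM KCl supplies it. Vancomycin reaches its target readily in a Gram-positive organism, and both doses are titrated to the same growth effect. Pads made with the matching medium avoid a shift in salt or nutrients on mounting. Oxygen depletion under a coverslip can itself disturb membrane proteins, but the solvent controls are mounted the same way and would reveal it. The two time points also allow for the drugs acting at different speeds.

Finally, 200 cells per condition in three independent cultures, scored blind, should resolve any difference large enough to affect your choice. If the drugs come out close, either can supply the images, so a near tie costs you nothing.

Yes, run it as it stands. I would not predict the winner, but I am confident that this design will answer the practical question you are asking.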